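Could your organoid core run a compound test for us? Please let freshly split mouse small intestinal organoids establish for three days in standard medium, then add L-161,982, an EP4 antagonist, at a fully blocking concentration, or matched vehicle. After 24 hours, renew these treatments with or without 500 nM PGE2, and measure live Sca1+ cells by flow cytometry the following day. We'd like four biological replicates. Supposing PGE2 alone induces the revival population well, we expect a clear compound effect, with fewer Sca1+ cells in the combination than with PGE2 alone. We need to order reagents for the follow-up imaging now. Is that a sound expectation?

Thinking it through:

The expectation depends on PGE2 inducing the revival state mainly through EP4. That fits mouse small intestinal epithelium, where EP4 signaling drives organoid swelling and a YAP-associated regenerative program that includes Sca1. Since good induction by PGE2 alone is assumed, the question is what could hide or imitate its blockade.

Another prostaglandin receptor could carry the response, as 500 nM PGE2 is enough to engage EP2. However, EP4 is the dominant receptor for this response in these cells, so a bypass would more plausibly leave some residual induction than erase the difference. Competition from PGE2 is covered by the stated fully blocking concentration, and pretreatment with renewal keeps the antagonist present throughout.

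Splitting itself induces a regenerative state, and lingering Sca1 could narrow the window. Three days of establishment, followed by another day before stimulation, should let much of that subside. Because the antagonist arrives before PGE2, it only has to prevent induction, without reversing an established state or waiting for surface protein to disappear.

The compound might also stress the organoids, either raising Sca1 through injury or lowering the count through cell loss. Established organoids in standard medium do not normally need added PGE2, so two days of EP4 blockade should be tolerated. Live gating and the antagonist-only arm already provide a check on both possibilities. Four biological replicates are reasonable for a large effect when each is compared across all four conditions.

None of these risks is strong enough to overturn the prediction. Fewer Sca1+ cells with the combination than with PGE2 alone is a sound expectation, held with fairly high confidence, although suppression need not be complete. The test can go ahead as designed, and the imaging reagents can be ordered now.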